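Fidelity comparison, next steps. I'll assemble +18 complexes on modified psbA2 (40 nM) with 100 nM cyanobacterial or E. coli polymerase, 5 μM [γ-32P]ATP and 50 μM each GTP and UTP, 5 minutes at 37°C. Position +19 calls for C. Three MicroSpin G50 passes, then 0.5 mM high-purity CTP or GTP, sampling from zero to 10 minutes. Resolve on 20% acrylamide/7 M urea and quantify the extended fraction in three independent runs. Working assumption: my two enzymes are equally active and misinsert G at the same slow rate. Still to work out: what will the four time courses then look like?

Could leftover assembly nucleotides extend the RNA? Assuming roughly 95% removal per pass, three columns reduce 50 μM to about 6 nM, nearly 100,000-fold below the test nucleotide. The assembly mix also lacks CTP, so those traces would have to misincorporate at +19. Their contribution is negligible.

Correct insertion at 0.5 mM takes seconds or less. Both CTP curves should therefore jump to the active-complex plateau by the first sample after zero. Both GTP curves should rise slowly over minutes, possibly remaining below that plateau at 10 minutes. Under my assumption, I'll see two overlapping fast curves and two overlapping slow curves.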